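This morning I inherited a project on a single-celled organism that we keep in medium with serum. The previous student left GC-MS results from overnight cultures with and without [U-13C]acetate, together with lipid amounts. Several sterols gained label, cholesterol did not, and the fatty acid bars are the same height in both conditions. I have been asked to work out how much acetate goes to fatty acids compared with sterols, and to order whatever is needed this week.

An enrichment is a fraction of a whole pool, measured on top of the 13C that nature already put there. My first instinct was that fatty acids, being plentiful, should draw the most acetate and label best. But serum can stock that pool without any synthesis, and its size then works against me. With five to ten times as much material, it would show only a fifth to a tenth of the sterols' excess for the same input. Those level bars could conceal a pathway just as busy.

My first task is to predict the excess for each class by dividing incorporated tracer carbon by pool carbon. I have the pool sizes, and I need an independent incorporation estimate, since using the flat signal would be circular. If the prediction is close to the spread of the controls, I will order [1-14C]acetate, which faces essentially no natural background.

Each culture will hold about 10^8 cells in 5 ml, with 4 mM acetate and 10 µCi, for 16 hours. Glucose, threonine and leucine must stay the same between cultures. After extraction, I will transesterify for one hour at 80°C in 40:1 methanol and sulfuric acid, run thin-layer plates, and count the fatty acid methyl esters and sterols separately.

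The recipe gives a nominal 1,110 dpm per nmol of acetate, though I will count the medium myself. Band dpm divided by that value, then by hours and cell number, is my answer. It covers only retained acetate label, missing other precursors and carbon shed during synthesis.

Matching 13C cultures will tell me which sterols are made, each plotted individually. I expect imported cholesterol to remain blank and endogenous sterols to confirm uptake. For fatty acids I will write "below detection" and derive only an upper bound. If my radioactive value clearly exceeds it, dilution alone is not the explanation, and I will need to look further.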